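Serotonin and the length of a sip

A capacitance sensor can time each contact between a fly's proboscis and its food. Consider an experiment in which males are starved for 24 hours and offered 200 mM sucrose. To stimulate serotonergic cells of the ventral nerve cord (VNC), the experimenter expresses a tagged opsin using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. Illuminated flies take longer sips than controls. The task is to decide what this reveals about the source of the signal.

The conclusion must cover every cell that expresses the opsin. Flp removes the Gal80 repressor wherever tsh-LexA has been active, and the resulting pattern is only mostly confined to the VNC. A few brain neurons can remain in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. Because the SEL cells match sugar-responsive neurons in position, reading the genotype as "VNC only" could assign a brain effect to the cord.

First, stain several flies of the tested genotype for the opsin tag and serotonin, and count labeled cells in both clusters. Treat them as present until imaging shows otherwise. Second, report the longer sips as an effect of the combined VNC, SEL and PLP population. Third, separate the candidates by stimulating SEL with a selective driver, or by eliminating residual brain expression and retesting. Assignment to the VNC requires an effect that persists with the brain demonstrably unlabeled.

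The evidence on SEL is thin. Its subtype is inferred from location, and whether these cells promote feeding remains an open question.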